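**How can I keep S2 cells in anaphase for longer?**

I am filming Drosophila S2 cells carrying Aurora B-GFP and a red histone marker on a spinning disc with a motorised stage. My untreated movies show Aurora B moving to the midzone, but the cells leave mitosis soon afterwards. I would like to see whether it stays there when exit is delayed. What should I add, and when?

**Best answer:** The usual move is to add MG132 as sisters separate, but it acts so slowly in S2 cells that they exit anyway. Dosing at onset, or 1–2 minutes earlier, suits human U2OS and RPE1 cells. Your timing must match your own line's lag.

Mark plenty of metaphases, add 20 µM MG132 straight away and leave it in. Image every five minutes for at least two hours, keeping cells that begin anaphase about 30–60 minutes after dosing. Few cells underpin that window, so check it against your first movies.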